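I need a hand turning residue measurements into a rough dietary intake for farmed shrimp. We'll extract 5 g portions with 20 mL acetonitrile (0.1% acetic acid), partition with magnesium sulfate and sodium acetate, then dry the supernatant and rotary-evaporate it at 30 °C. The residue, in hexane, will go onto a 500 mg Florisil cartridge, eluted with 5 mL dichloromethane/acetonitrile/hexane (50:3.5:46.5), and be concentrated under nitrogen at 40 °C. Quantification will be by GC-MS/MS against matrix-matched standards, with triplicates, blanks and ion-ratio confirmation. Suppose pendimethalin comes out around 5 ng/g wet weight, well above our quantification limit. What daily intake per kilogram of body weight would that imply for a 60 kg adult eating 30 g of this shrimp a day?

Acetate-buffered acetonitrile extraction was developed for fruit and vegetables, and it relies on a wet, low-fat sample. Shrimp muscle, at roughly 75–80% water and 1–2% fat, fits that description. Pendimethalin is lipophilic, but a 5 g portion supplies only about 0.1 g of lipid or less against 20 mL of solvent, so little should remain in fat.

Losses during cleanup also deserve sizing, since matrix-matched standards spiked after extraction do not correct for them. The dichloromethane and acetonitrile mixture is strong enough to elute this fairly nonpolar compound from 500 mg of Florisil, and its low volatility makes evaporation at 30–40 °C a minor loss unless the dry residue is blown down for a long time. A portion spiked before extraction would quantify recovery, but even 50% recovery would only double the estimate.

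The intake is therefore 5 ng/g × 30 g/day = 150 ng/day, which for a 60 kg adult is 2.5 ng per kg body weight per day, or 0.0025 µg/kg/day. Assuming the measurement represents the edible portion and the 30 g is raw weight, that is a sound rough estimate, about 40,000 times below an acceptable daily intake of roughly 0.1 mg/kg.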